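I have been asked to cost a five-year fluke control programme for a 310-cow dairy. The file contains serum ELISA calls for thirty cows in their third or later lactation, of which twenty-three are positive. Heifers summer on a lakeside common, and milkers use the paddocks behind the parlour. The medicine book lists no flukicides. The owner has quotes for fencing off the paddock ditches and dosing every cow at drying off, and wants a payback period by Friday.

Any payback on that fence comes from infections prevented in the paddocks, so I first need to know whether there are any. Twenty-three out of thirty looks persuasive, but all these cows went to the common and none was treated. Cattle shed most of their flukes within two years, yet the remainder can apparently keep much of a cohort seropositive well beyond that. I could get this same file from a farm where the fence would save nothing.

I need five things before I trust a figure.

First, I will assemble each cohort's grazing and dosing history, including where the dry cows go.

Second, I will request the numerical results and, before turnout, sample heifers entering their second season, first-lactation cows and the oldest cows. I want S/P%, calculated as 100 × corrected sample optical density / corrected positive control optical density.

Third, I will add coproantigen tests or egg counts on the cows. These reveal living flukes without dating them.

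Fourth, I will graph the values by age. Modest antibodies tapering with age and scarce eggs would favour infection carried from the common. Uniformly high values in old cows, strong coproantigen and several shedders would favour reinfection. The evidence for these patterns is thin, and no validated threshold divides them.

Fifth, I will check by following seronegative cows through a paddock season, with blood at housing and faeces in winter or spring, since antigen and eggs lag behind antibodies. Conversion counts against the paddocks only if those cows had no other exposure.

On Friday the owner gets two budgets. One covers grazing changes and treatment for heifers, and the other adds fencing and continuing cow treatment. I will recommend holding the fencing money until the follow-up is in. Both will allow for bulk milk antibody monitoring and another check after a very wet year.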